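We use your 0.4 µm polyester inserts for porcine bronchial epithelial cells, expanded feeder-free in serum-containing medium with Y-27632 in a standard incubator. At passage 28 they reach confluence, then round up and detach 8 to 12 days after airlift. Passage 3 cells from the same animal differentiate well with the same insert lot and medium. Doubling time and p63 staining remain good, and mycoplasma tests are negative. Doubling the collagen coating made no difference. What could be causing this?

The likeliest cause is prolonged expansion at ambient oxygen. Pig airway cells grown this way keep their p63 and doubling time, but tend to lose the ability to hold together after airlift, for reasons that are unclear. Your passage 3 control makes an insert or medium fault unlikely.

Changing conditions is unlikely to rescue passage 28. I'd return to early stocks and bank them, working below about passage 6 until later passages are validated. If you need longer expansion, consider these in order:

- Expand fresh isolates or your earliest stock at 2% oxygen and 5% CO₂, keeping the serum and 10 µM Y-27632. Then differentiate at ambient oxygen with Y-27632 still present, since late-passage layers tend to develop gaps without it.
- TGF-β signalling can also erode differentiation capacity. If low oxygen is unavailable or insufficient, restart early cells with 1 µM A83-01 added, or on 3T3-J2 feeders. Serum-free airway media may not sustain long expansion of pig cells.
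- An abnormal clone may have taken over. Karyotype the culture and replace it if abnormal.

The passage at which failure begins is uncertain. To find your working limit, airlift passage 3 alongside any intermediate freezes, three inserts each, following TEER and checking cilia at days 21 to 28. Check the low-oxygen cells likewise, with and without Y-27632, expecting fewer cilia than at early passage. Fix spare inserts around day 7, before detachment, because a flat, involucrin-positive layer would indicate squamous differentiation followed by shedding.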